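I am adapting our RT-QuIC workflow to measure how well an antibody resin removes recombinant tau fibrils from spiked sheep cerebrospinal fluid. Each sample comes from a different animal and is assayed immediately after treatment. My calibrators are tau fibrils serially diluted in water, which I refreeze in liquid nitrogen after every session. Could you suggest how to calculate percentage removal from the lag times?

First establish whether those calibrators represent your samples. With alpha-synuclein, freezing water dilutions can shorten lags, increasingly with repeated cycles and most at low concentrations, while seeds in cerebrospinal fluid appear unchanged. That evidence is narrow and may not carry over to tau. If it does, your curve would understate the remaining seed and flatter the resin.

Put complete series in water and in seed-negative sheep fluid through zero, one and five cycles. Run them side by side with replicates and unseeded wells on three separate occasions, comparing slopes as well as lags.

The fluid itself might help or hinder seeding, so also compare one dose across several animals' fluid and water, leaving time for late wells.

For the removal measurement, dilute a single-use concentrated aliquot into unspiked fluid on the day. Use resin-treated fluid for the curve that reads treated samples, since resin might also remove inhibitors. Fit lag = a − b × log10(concentration), interpolate, and calculate removal as 100 × (1 − after/before) for each animal. Treat comparisons between animals as approximate.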